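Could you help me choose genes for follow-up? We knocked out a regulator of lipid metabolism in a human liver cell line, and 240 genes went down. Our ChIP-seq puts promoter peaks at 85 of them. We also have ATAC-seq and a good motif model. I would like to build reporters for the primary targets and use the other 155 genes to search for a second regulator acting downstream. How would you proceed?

Treating all 155 as secondary could send you hunting for an intermediary at genes your own protein binds. ChIP misses occupied sites, mainly in closed chromatin for certain mammalian factors.

Run your motif model across all 240 promoters, including the sequence just after each start site. Begin reporters with genes whose peaks cover a motif. Then pull every motif-bearing, peakless gene out of the downstream search and list it as possibly direct. Some matches will be accidental, so favor proximal ones in lipid genes.

Look for those sites in an independent, high-quality liver ChIP dataset. Many may appear, but a second blank leaves the question open. Mutate the best remaining motifs at their native loci, or use UV damage footprinting with targeted capture if the motif has adjacent pyrimidines. Footprinting detects occupancy without fixation or antibodies, while mutation tests regulation.

We know little about whether missed closed-chromatin sites function. See how many independently established sites your peaks recover, and whether the misses have low ATAC signal. Search for your second regulator among genes lacking both peak and motif.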